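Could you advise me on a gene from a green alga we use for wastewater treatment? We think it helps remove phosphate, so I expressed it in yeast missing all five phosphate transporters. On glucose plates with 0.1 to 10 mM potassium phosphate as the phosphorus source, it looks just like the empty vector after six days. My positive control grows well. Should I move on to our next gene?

Retest first, because a weak transporter may be unable to feed the cell unaided. Pregrow with 1 mM glycerol-3-phosphate, which sustains this mutant, then wash and starve of phosphorus for four hours. Spot onto 0, 0.1, 1 and 10 mM phosphate, each with and without 1 mM glycerol-3-phosphate. Read supplemented plates around day three and the others through day six. Outgrowing the empty vector on the same supplemented plate suggests weak transport, provided the advantage depends on phosphate. Experience with this covers few proteins, so verify any hit by radiolabeled uptake.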